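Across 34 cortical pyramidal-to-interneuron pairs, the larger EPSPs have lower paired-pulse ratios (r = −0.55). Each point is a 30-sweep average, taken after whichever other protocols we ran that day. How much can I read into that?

You can report an association, but not yet that stronger connections naturally have higher release probability. That is plausible, and the correlation is unlikely to be chance (95% interval roughly −0.26 to −0.75), but your timing could produce it. Presynaptic dialysis and earlier protocols can both change release, moving amplitude and paired-pulse ratio in opposite directions. At layer 5A inputs to fast-spiking cells, dialysis appears to raise release over the first 20 to 30 minutes, so pairs tested later can look stronger and more depressing.

Plot both measures against time since presynaptic break-in, then see whether the relationship with log amplitude survives adjustment for time and preceding protocol. Check each layer separately, since the equivalent layer 2/3 inputs tend to stay stable. Any early sweeps from the same pairs will show directly whether they drifted. Also separate the interneuron types, since pooling strong, depressing inputs to fast-spiking cells with weak, facilitating inputs to somatostatin cells can create the whole trend.

The first EPSP also appears on both axes, so its sampling error favours a negative correlation. Take amplitude from odd sweeps and the ratio from even sweeps, always dividing the mean second response by the mean first.

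If the trend survives, describe it as consistent with release probability contributing to strength, especially if larger EPSPs also have lower CVs. In new pairs, run the paired pulses first, at a fixed time after presynaptic break-in, and repeat them at the end to measure drift.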